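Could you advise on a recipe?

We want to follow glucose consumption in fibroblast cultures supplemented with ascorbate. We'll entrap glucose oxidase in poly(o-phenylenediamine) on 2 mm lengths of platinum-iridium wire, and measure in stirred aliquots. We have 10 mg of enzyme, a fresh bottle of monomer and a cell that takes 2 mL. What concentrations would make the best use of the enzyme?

**Reply**

You're relying on a growing solid to pick up a scarce ingredient from solution. It's tempting to give that ingredient a bigger share of the mixture, but its share needn't govern uptake. The solid can form a perfect skin and take up very little.

For you, the temptation would be a few millimolar monomer with plenty of oxidase. You could spend all your enzyme on one bath, and get sensors too insensitive to resolve a day's consumption.

In this system, monomer concentration can matter far more than the enzyme-to-monomer ratio. Sensitivity can be about fifty times higher at 300 mM than at 10 mM, though both films reject ascorbate. Precipitating polymer may sweep enzyme in, but nobody has proved it. At 300 mM, by contrast, using 1 mg/mL enzyme in place of 5 need cost nothing.

Start with 300 mM and 2 mg of enzyme per bath, depositing for 15 minutes at +0.7 V versus saturated calomel. Because other labs' findings are mixed, spend another 2 mg on a more dilute monomer bath, and let glucose calibrations of several wires from each decide.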